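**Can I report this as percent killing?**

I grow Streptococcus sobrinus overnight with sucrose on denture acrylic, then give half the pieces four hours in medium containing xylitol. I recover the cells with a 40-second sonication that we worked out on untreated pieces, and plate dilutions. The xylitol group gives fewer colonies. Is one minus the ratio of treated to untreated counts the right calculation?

That usual ratio assumes both groups break up equally, but you checked only untreated films. In the related S. mutans, xylitol can toughen biofilms within four hours, apparently by inducing a lectin that fastens cells to the matrix. Each surviving clump gives one colony, which mimics killing. Your species may differ, so test it. Sonicate spare pieces from both groups for 40, 80, 120 and 160 seconds in chilled pulses, and inspect them microscopically. Give every sample the shortest time that disperses the toughest group, confirm that controls lose no viability, and recount.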